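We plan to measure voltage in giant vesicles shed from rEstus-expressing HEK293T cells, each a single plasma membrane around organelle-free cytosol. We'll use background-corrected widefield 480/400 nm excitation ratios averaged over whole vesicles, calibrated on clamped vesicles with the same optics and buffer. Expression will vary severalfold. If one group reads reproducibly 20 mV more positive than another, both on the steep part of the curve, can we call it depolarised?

Uneven expression is the obvious concern, but sensor abundance cancels in a background-corrected ratio.

I would also ask whether a whole-object total includes a contribution that background subtraction misses. In binding assays, for instance, purified protein can bring along ATP, probably from its bacterial host, which a protein-free blank never sees. In intact cells, rEstus in internal compartments similarly adds unsuspected light at 400 nm, making whole-cell ratios too depolarised and requiring measurement at the rim.

That needs internal membranes to house the sensor, and your vesicles have none. Because rEstus is a membrane protein, even the sensor light in the middle of your image comes from the surface, above and below the focal plane. So yes, that result would indicate depolarisation. Use the whole-vesicle averages and your matching calibration as planned.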